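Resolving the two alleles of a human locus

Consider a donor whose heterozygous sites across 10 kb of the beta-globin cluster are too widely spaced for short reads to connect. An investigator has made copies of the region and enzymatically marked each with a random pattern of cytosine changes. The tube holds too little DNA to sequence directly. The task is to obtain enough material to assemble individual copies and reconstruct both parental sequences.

Such patterns originate when DNA is copied with equal parts dCTP and 5-methyl-dCTP. TET2 protects the methylated positions, and APOBEC deaminates the others, which subsequently read as T.

Since the pattern is now fixed, ordinary nucleotides would seem sufficient for amplification. At 10 kb, however, they may give almost no intact product. **The methylated nucleotide belongs in the post-conversion PCR as well as in the initial copying.** It can restore efficient amplification while pairing normally with guanine. Stabilization of the AT-rich duplex is a possible, unproven explanation.

A reasonable starting mixture contains dATP, dGTP and dTTP at 200 µM each, with dCTP and 5-methyl-dCTP at 100 µM each. Select a uracil-tolerant long-range polymerase that incorporates the modified base, and extend at 65–68 °C for 10–15 minutes per cycle. Because the size of the benefit is not established, compare the product on a gel with that of an unsupplemented reaction.

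Sequence to at least 100-fold depth per template, restore converted positions using untreated DNA, and combine ten or more templates for each haplotype.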